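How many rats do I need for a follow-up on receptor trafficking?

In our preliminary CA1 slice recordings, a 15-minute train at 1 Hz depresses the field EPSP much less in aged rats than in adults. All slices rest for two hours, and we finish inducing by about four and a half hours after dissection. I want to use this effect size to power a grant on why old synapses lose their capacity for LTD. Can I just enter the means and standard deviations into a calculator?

I would hold off, because that effect size may largely reflect when you recorded. Slices acquire their full response to a 1 Hz train over several hours, and old ones get there more slowly. With your schedule, expect aged LTD to look roughly half as large or smaller even if the eventual capacities are similar. Identical rest periods do not cancel a difference in rate, and your calculation could recommend far too few animals.

Get a new estimate this way:

1. Hold slices at 28–30°C and give trains 5–7 hours after dissection, with comparable times for both ages.
2. Include some earlier and later slices, and score each as 100 × (1 − slope 30–40 minutes post-train / baseline slope).
3. Plot those scores against elapsed time and test the age-by-time interaction, nesting slices within rats. Verify that both groups have plateaued, as the suggested hours have only one laboratory behind them.
4. Power the grant using the variation between animals at the plateau and the smallest difference you would care about.

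Keep your early results as a separate window. They might matter in the living brain, but they cannot establish lost capacity.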